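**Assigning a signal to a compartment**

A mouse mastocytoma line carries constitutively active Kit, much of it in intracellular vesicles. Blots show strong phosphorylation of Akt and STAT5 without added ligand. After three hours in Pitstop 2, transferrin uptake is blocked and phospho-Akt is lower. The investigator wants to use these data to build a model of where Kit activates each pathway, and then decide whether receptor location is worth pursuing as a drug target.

The model requires cells in which Kit has changed location without changing in amount. Clathrin blockade appears to redirect mutant Kit into raft-dependent uptake, causing visible degradation within three hours. Lower phospho-Akt could therefore just reflect less receptor.

Repeat the experiment with vehicle, 50 µM Pitstop 2, 1 µg/mL fresh filipin, and both drugs added together, for three hours at 37 °C. Stain one set for Kit and blot another. Divide mature Kit (about 160 kDa, above the 145 kDa precursor) by PI3K p85 and compare with vehicle. Interpret signalling only if the combination gives plasma membrane staining and preserves this ratio.

Then divide each phosphoprotein by its total, using filipin alone to reveal effects of cholesterol disruption. Because mutant Kit activates Akt from endolysosomes and STAT5 from the endoplasmic reticulum, retention should lower phospho-Akt and spare phospho-STAT5. That prediction is unproven. Evidence for the rescue itself is thin and laboratories disagree, so verify it in your line before making any decision about drug targets.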